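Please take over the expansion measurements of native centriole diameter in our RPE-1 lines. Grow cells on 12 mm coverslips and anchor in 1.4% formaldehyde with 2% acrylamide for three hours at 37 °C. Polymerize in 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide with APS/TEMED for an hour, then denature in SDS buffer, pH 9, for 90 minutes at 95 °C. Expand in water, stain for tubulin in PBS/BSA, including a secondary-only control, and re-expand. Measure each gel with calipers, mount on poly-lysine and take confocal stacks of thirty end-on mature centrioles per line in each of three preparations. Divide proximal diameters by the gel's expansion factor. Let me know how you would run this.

The step I thought hardest about is converting expanded diameter to native diameter, because it assumes that the centriole expands as much as the surrounding gel. A dense, heavily crosslinked structure can resist expansion and come out falsely small. Your protocol guards against that, however. There is no strong prior fixation, the dilute formaldehyde with acrylamide favours anchoring over protein crosslinking, and 90 minutes in SDS at 95 °C should loosen the microtubule wall. These are ultrastructure expansion conditions well suited to centrioles, so I see no reason to alter them.

Gel shrinkage in PBS/BSA would matter if the expansion factor came from the first swelling. You measure each gel after re-expansion, so the factor describes the state we actually image, with the 12 mm coverslip setting the starting size. On a gel roughly 50 mm across, a half-millimetre caliper error contributes only about 1%. Poly-lysine should limit drift during the stacks.

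Resolution also looks adequate. At roughly fourfold expansion, a centriole about 200 to 250 nm wide becomes a ring roughly 0.8 to 1 micrometre across, comfortably resolved by confocal imaging. Because the antibodies are added after expansion, their contribution to apparent size is also divided by about four. Optical blur broadens the wall but has much less effect on the position of its intensity peak.

Tilt, taper and centriole age could each distort a comparison between lines. Choosing end-on, mature centrioles and measuring the proximal end addresses all three, and keeps the measurement in the better-resolved imaging plane. Cytoplasmic microtubules may be poorly preserved with this gentle anchoring, but centriolar microtubules are much more stable. The secondary-only control covers nonspecific secondary staining.

I would run it as you have written it. I'm fairly confident it will give sound estimates of native tubulin-wall diameter, and more confident still in the comparison between lines.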